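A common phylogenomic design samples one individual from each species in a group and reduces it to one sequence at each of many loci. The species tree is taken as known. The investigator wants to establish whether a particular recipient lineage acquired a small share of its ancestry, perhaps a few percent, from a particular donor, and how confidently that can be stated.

Begin with a single locus. Traced backwards, the recipient's lineage enters the donor with probability φ. For small φ, few loci take this route, and they must be distinguished from ordinary variation in coalescence.

That variation depends on population sizes, θ, which one sequence per species can constrain poorly. Consensus sequences may also splice two alleles together. Both are suspected sources of trouble. Gene flow elsewhere shifts genealogies as well.

It follows that φ is measured against a background determined by the species and events in the model. Many loci can make a small departure look decisive, yet a different background can erase it. Triplets may share omissions, so their agreement proves little, and simulations from a reduced model inherit its omissions. We must therefore vary the background itself in bpp.

1. Begin with every species on the fixed tree, using random halves of the loci for economy and replication.
2. Locate major events, including ancestral ones and those between sisters, which triplet summaries cannot see. Fit both directions under `thetamodel = linked-msci`, holding θ constant across each event. When an event time sticks at a split, try the adjacent branch and then both placements.
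3. Concurrently, fit triplets with different third species and sets of roughly five containing the major events' lineages.
4. Analyze intermediate and complete sets with those events present and absent.
5. Treat φ<ε as effectively no introgression. Evidence for the event is the factor by which the data shrink that region's probability: B ≈ Prior(φ<ε)/Posterior(φ<ε). A uniform prior makes the numerator ε. Evaluate each direction at ε=0.01 and 0.001, accepting B>100 as support and B≤0.01 as rejection.
6. Compare φ, intervals and B across all fits. Since each B is conditional on its model, a claim requires persistent support, including with every species. Conflict leaves the event unresolved.

The sensitivity has been demonstrated only narrowly, with no known truth to favour either large or small sets. Where it appears, examine donor and recipient θ intervals. Phasing and additional individuals, particularly recipients, may help, though this is unproven.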